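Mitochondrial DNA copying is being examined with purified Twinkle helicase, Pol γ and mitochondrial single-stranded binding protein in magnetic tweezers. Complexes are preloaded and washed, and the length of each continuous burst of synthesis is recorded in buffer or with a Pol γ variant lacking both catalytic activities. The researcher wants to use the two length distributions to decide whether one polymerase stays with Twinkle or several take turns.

Burst length equals speed divided by the total stopping rate. With variant concentration c, displacement contributes k_ex·c and spontaneous stopping contributes k₀(c), so L ≈ v/(k₀(c) + k_ex·c). If the variant binds and steadies Twinkle, which needs testing, k₀ falls and bursts may lengthen. Two distributions cannot separate these terms.

Add active Pol γ at the same concentration as a third condition. Matching gains point to stabilization, whereas shorter bursts with variant than active enzyme point to exchange. Merely filling a vacancy cannot shorten bursts relative to buffer, since they had already ended.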